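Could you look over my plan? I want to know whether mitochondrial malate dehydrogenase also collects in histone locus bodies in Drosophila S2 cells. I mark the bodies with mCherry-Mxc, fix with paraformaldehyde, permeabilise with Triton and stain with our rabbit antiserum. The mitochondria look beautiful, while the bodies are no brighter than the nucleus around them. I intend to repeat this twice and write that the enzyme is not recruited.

Before repeating it, find out whether your antiserum can see the enzyme inside those bodies. An antibody can stain mitochondria well and still miss its target in nuclear puncta. Anti-mCherry staining would test only penetration, leaving masked enzyme epitopes undiscovered.

Replace the enzyme's mitochondrial presequence with GFP, keeping the region your antiserum recognises. With the presequence intact, the enzyme will probably go to mitochondria. Express this fusion alone and with mCherry-Mxc, then stain it beside your ordinary samples, using the same antiserum and a far-red secondary throughout.

Find GFP-positive bodies, including some in dim cells, and confirm that diffuse fusion stains. In both green and far-red, subtract background and divide body intensity by neighbouring nucleoplasmic intensity. Set endogenous exposures separately.

If both channels show similar enrichment, you can write "no detectable enrichment" for the native enzyme. If only GFP does, or the fusion never enters the bodies, recruitment is undetermined. Fusion recruitment alone proves nothing about the native enzyme. How often antibodies fail this way is unknown, so test yours.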